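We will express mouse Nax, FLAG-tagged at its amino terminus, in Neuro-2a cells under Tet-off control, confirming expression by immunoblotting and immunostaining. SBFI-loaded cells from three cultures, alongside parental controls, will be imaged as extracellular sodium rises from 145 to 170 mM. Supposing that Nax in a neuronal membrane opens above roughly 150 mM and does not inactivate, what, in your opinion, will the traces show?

Your step from 145 to 170 mM crosses the assumed threshold, so Nax should go from largely closed to open. With a negative membrane potential and perhaps 10 mM sodium inside, the driving force is strongly inward. SBFI reports the accumulated sodium, so the trace will reflect the balance between entry and extrusion.

The first question is whether the sodium pump could hide that entry. As a rough estimate, a sustained 10 pA into a 2 pL cell adds about 3 mM sodium per minute, and SBFI resolves changes of a few millimolar in this range. The pump will speed up as sodium rises and limit the final level, but it needs that rise to speed up. Concealing the signal would require very little functional channel at the surface, which is unlikely with induced overexpression and staining at the cell periphery.

The other consideration is that adding 25 mM NaCl adds roughly 50 mOsm. Shrinkage could concentrate intracellular sodium by up to about 15%, or 1 to 2 mM, and might stimulate some sodium uptake during volume recovery. Ratio imaging removes most of the effect on dye concentration, and your parental cells experience the same osmotic step, so this should not account for a clear difference between the lines.

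I expect a steady baseline at 145 mM, followed in cells induced by doxycycline withdrawal by a rise in the 340/380 ratio once the bath passes roughly 150 mM. It should climb over tens of seconds to minutes and approach an elevated plateau, persisting while sodium remains high. That levelling off would reflect pumping catching up with influx, without implying inactivation. Amplitudes will vary with expression, and parental cells should stay nearly flat. On returning to 145 mM, the signal should decline gradually as the channels close and the pump clears the load.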